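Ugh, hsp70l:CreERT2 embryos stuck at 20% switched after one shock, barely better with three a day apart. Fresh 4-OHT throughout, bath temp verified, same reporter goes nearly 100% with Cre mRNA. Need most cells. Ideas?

Try many short, closely spaced shocks in continuous 4-OHT. Each shock probably supplies CreERT2 only briefly, so even three can leave most cells unswitched.

At 8 hpf, shock at 37 °C for 35 minutes, then leave in 10 µM 4-OHT overnight. At 24 hpf, put embryos singly in PCR tubes with 100 µL of 10 µM 4-OHT. Thermocycle 16 times, lid heat off: 25 minutes at 37 °C, 45 at 28.5 °C. Refresh the drug after cycle four, and finish with four hours in dishes of 4-OHT. This may not suit every line, so check switching and survival against single-shock and no-drug siblings.

If that fails, run a cre in situ or HCR an hour after a shock. Also inject CreERT2 mRNA into reporter embryos and add 4-OHT before gastrulation, since plain Cre doesn't test the drug.

1. If cre staining is patchy or faint, blame the driver. Screen clutches from several carriers, ideally with independent insertions, and keep the best. For uniformly faint staining, try 38 to 39 °C for 45 to 60 minutes in prewarmed medium. More shocks won't rescue a silenced insertion.

2. If staining is broad but CreERT2 mRNA switches poorly, suspect too little active drug. Even fresh 4-OHT can be largely the weak E isomer, so use the Z form. Warm the stock at 65 °C for ten minutes before diluting, and keep it dark.

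3. If both look good, dechorionate, add 4-OHT an hour before shocking, and keep it on until 12 to 24 hours afterward.

4. If that changes nothing, the reporter may recombine poorly at later stages, which early-acting Cre mRNA wouldn't reveal. Compare shocks at shield stage and your usual age, and try another reporter if only the early one works.

Score gain of the new color at least 48 hours after induction, because the old fluorophore lingers and can make switched cells look unswitched.

If the driver is the limit, borrow ubi:CreERT2 and let 4-OHT set the timing, or use hsp70l:Cre if you can tolerate some leak. Include untreated siblings with either. If timing doesn't matter, Cre mRNA already gives you what you need.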